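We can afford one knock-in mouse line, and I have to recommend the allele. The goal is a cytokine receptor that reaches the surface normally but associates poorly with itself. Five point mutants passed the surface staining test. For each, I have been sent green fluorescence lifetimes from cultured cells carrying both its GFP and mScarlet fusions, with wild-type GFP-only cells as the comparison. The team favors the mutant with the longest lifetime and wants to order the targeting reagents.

Before choosing, I need each candidate's GFP fusion measured alone, alongside a fresh two-color sample. The favorite might have the longest lifetime because it transfers little energy, or because its donor starts out longer-lived. Mutations nowhere near the tag can bring baseline changes that equal the quenching we are looking for, even when surface delivery is fine. With no good estimate of how often that happens, I won't stake a mouse line on its absence.

Including wild type, that makes twelve transfections per session, plus a non-interacting membrane pair. I will keep acquisition and membrane selection uniform, extract amplitude-weighted lifetimes, and score each allele as E = 1 − (its lifetime with acceptor)/(its lifetime alone). Titrating the acceptor at low surface density will let me compare scores at equal measured expression and see which approach the crowding background.

I will recommend an allele whose efficiency remains low against its own baseline and whose defect holds up by co-immunoprecipitation, since weak FRET can still come from dimers. Until then, we should hold the order.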